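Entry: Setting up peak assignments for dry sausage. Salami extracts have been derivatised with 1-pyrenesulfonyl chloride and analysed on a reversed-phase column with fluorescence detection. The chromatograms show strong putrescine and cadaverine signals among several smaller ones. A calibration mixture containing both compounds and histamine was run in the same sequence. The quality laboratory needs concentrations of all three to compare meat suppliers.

A quick assignment is liable to overstate cadaverine and reject real histamine peaks as impurities.

The likely cause is that histamine, unlike the straight-chain amines, can give three separate products with this reagent. All carry two labels and emit as excimers. They appear to be isomers, so do not assume that more reagent will remove them. Typically two precede putrescine and one closely follows cadaverine, although this has had little independent confirmation.

To set the assignments, proceed as follows.

1. Derivatise each amine separately at several levels, and prepare a reagent blank.
2. Inspect the histamine traces from start to finish. Accept peaks that are missing from the blank, track concentration and emit near 486 nm on excitation at 350 nm. Confirm m/z 640 where possible.
3. Overlay the cadaverine trace. Modify the gradient until the adjacent pair has a resolution of 1.5 or more.
4. Define the accepted histamine peaks as one group, and use its total area for calibration and samples.

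Before reporting, check the slope and recovery in spiked salami. A slope unlike that of the standards calls for standard addition before extraction.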